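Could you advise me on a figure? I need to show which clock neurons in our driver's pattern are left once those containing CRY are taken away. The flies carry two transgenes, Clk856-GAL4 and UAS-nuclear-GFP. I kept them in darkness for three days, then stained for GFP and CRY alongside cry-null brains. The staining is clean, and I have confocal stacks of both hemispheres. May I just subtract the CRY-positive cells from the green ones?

A hasty answer would keep some CRY-positive cells on your list, because certain neurons stay green in Cry-GAL80 experiments. That happens when subtraction relies on a repressor binding enough GAL4, and strongly driven cells escape. Your flies contain no GAL80, and you are classifying cells by the protein itself, so your subtraction is right. Set the CRY threshold from the null brains, score each green cell through the stack, and subtract the double-positive cells from the total. Report the remainder for each cluster as having no detectable CRY.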